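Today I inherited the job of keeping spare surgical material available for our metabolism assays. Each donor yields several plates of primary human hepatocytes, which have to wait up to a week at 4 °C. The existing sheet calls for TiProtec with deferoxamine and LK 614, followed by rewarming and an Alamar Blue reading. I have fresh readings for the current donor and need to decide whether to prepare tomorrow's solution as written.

Is there any reason to drop the chelators? The case I remember concerns human lung slices kept cold for three or four weeks and then warmed in the same solution. There, chelators can depress metabolism severalfold while live/dead staining shows no difference. One unproven explanation is that thick slices are too hypoxic to suffer much iron-driven damage, so chelation mostly takes away iron they need.

My plates contain hepatocytes. Iron-dependent cold injury is well established in these cells, as is protection by chelators. Removing them would give up a known benefit because of a concern about another tissue stored for much longer.

I'll therefore follow the sheet. I'll add both chelators fresh at the listed concentrations, refrigerate the plates, and rewarm them in our normal way. Then I'll run Alamar Blue with the incubation time and reader settings used for the fresh cells, and report 100 × (stored signal − blank) / (fresh signal − blank) for each donor. Tomorrow's solution needs no changes.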